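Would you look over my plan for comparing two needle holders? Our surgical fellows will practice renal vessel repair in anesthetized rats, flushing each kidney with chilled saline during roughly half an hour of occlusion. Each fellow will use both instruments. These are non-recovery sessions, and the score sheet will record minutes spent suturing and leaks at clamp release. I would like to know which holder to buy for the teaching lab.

Your saline flush is fine for this purpose. I would question it if you were following kidney function after recovery, because a cold saline flush with 30 minutes of ischemia injures rat kidneys more, and for longer, than clamping alone. The additional vessel surgery may be partly responsible. For that work you would default to histidine-tryptophan-ketoglutarate solution at 4 °C and, since results differ between labs, check it against an unflushed control with the same surgery.

Your sessions end under anesthesia, and both scores are complete just after the clamps come off. How the kidney would have performed days later has no bearing on them.

Put your effort into a fair test of the instruments. Randomize which holder each fellow uses first, so that practice does not favor one. Keep the suture, incision length and leak observation period the same, and compare times and leaks within each fellow.

Run the sessions with chilled saline, and buy the holder that gives faster repairs without more leaks.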